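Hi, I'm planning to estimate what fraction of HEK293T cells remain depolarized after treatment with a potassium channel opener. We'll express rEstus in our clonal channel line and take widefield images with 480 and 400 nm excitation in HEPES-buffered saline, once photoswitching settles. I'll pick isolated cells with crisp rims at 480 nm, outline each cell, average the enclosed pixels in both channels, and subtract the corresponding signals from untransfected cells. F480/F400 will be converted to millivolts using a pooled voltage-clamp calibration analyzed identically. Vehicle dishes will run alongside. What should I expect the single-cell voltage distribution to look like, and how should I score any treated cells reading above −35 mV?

Opening enough potassium channels pulls the membrane toward the potassium equilibrium potential, roughly −85 to −90 mV in ordinary saline. Vehicle cells should be broadly distributed at less negative voltages, while responding cells should form a narrower, hyperpolarized peak. True nonresponders are possible even in a clone, but the measured tail also depends on the optics.

rEstus brightens at 480 nm on hyperpolarization. Dividing by F400 corrects for expression, waiting handles photoswitching, and untransfected cells provide average autofluorescence. None of these removes sensor in intracellular membranes, which contributes to a whole-cell outline without following plasma membrane voltage. The pooled calibration accounts only for the average internal fraction. A cell with more internal sensor brightens less than that curve predicts, so it can read as depolarized despite responding fully.

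Vehicle dishes cannot define this error, because the gap between surface and internal sensor brightness grows as cells hyperpolarize. Treatment can therefore create an apparent tail even while the true distribution narrows. Choosing crisp rims helps with trafficking, but doing so at 480 nm makes inclusion depend on voltage. The opener can brighten poorly trafficking cells enough to qualify, while truly depolarized cells remain dim and are passed over. These biases act in opposite directions and cannot be assumed to cancel.

The expected readout is thus a negative-shifted peak, possibly with a depolarized tail of uncertain origin. Counting everything above −35 mV carries a real risk of mistaking sensor localization for drug resistance. Cells should be selected and their rims measured using a spectrally separate, voltage-independent membrane marker, with the calibration analyzed the same way. Those still above −35 mV should be scored as apparently depolarized, and reported as nonresponders only to the extent that perforated-patch recordings from a sample of them, in drug, confirm the voltage.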